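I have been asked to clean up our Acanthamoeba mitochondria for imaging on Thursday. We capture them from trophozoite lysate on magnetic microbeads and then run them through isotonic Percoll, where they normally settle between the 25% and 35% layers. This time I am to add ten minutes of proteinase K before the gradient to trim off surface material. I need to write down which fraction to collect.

A mitochondrion's position in a gradient reflects its own density together with that of everything stuck to it. Scraps of other organelles are light, so cutting their protein tethers should let it sink. I should therefore look for intact mitochondria one step lower, at 35%/50%.

My first thought was that shedding beads would make them rise. But undigested mitochondria reach 25%/35% with or without beads, so the beads are no guide.

I will layer 2 mL of 50%, 2 mL of 35% and 4 mL of 25% Percoll in each of two tubes, one for an undigested portion. After stopping the digest on ice with 0.5 mM PMSF and washing, I will spin both at 42,000 g for an hour at 4 °C. Then I will draw about 2 mL from the treated tube's lower interface through the wall, saving the upper one separately.

The shift is known from only one strain, and the float explanation is unproven. Marker blots of both interfaces will settle which fraction goes for imaging.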